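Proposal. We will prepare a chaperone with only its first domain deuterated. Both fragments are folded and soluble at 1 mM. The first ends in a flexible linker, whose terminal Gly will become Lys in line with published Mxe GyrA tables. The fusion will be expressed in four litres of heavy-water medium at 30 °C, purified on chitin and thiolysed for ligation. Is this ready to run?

Review. Splitting a protein usually raises fears of precipitation during ligation, but both your pieces tolerate the concentration required.

My hesitation concerns a change made to speed one reaction without asking when else that reaction can occur. A more labile linkage is labile throughout its life, including the long period before anyone is ready to trap the product. A gain at the bench can thus be outweighed by a loss upstream.

Your Lys substitution is such a change. At 25–37 °C, junctions ending in Lys, Arg or Gln can shed 40–50% of their fragment within the cell, depending on the neighbouring sequence. The hydrolysed fragment is fully deuterated and useless for ligation. You could forfeit the equivalent of two litres of heavy water, and then blame poor expression in that medium.

Please keep the native Gly. Its poor standing in the tables is insufficient reason to remove it, since it can limit the loss to under about 10% and still give ample thioester. Other groups have had mixed outcomes, so retain Lys as the backup and compare them without isotope.

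Express each at 25 °C for about six hours, and quantify fusion against free intein on a thiol-free gel, allowing for their masses. Load the chitin without thiols and cleave for at least 12 hours at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Inspect the spent beads, confirm the thioester by mass, and order the heavy water once a trial ligation near 1 mM succeeds.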